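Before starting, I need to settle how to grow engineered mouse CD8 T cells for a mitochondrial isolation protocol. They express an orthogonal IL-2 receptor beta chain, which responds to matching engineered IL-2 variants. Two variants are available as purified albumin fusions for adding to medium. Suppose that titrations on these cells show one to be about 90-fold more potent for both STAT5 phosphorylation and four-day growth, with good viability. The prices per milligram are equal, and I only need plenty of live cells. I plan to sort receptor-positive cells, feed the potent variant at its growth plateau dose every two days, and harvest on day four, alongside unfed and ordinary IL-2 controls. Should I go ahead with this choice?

What I need from this step is a large number of live cells, so I should ask whether the potent variant could look this good in a titration and still fail to deliver them.

A strong STAT5 signal could be brief and never turn into proliferation. But the advantage also appears in four-day growth, with good viability, on these very cells and over the period I intend to use. The apparent potency could instead reflect a difference between preparations, with much of the weaker protein being inactive. That would matter if I were explaining receptor binding, but at equal prices per milligram I get more growth for my money either way.

The more interesting possibility is that the potent variant is less orthogonal and partly acts through the cells' own IL-2 receptor. That could give the same phosphorylation and growth, and neither my unfed control nor ordinary IL-2 would distinguish the routes. I would need cells lacking the engineered receptor to find out. Would the answer change my choice, though? Selectivity matters in an animal, or in a mixed culture where the cytokine has to enrich the engineered cells. I am sorting those cells first and claiming nothing about which receptor drives them, so growth through either one serves me.

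Could the cytokine run out between feeds? A potent ligand used at low concentration can be consumed by a dense culture. However, my dose comes from the plateau for growth, which already reflects days of consumption, and I am replenishing it halfway through. I see no particular reason to expect a shortfall. Strong IL-2 signalling also changes differentiation and metabolism, as I know from general T cell biology, so it could affect the mitochondria. But either variant at its plateau could do that, and I only need material to isolate them from.

None of these possibilities gives me a reason to buy roughly ninety times as much of the weaker protein, and I am confident in the choice. I will sort, feed the potent variant as planned and harvest on day four.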